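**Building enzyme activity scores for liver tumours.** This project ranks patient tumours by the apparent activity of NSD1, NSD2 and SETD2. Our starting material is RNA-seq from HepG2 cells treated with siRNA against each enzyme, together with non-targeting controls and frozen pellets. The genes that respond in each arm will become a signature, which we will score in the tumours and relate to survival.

A hastily built NSD1 score would probably rank patients by off-target effects and noise, because HepG2 has NSD1 mRNA at roughly 1% of TBP or less.

1. Calculate each target's control expression as 1,000,000 × its value ÷ the protein-coding total. Below about 1, there may be nothing to silence.
2. Test our pellets by RT-qPCR and western blot beside expressing cells, since published phenotypes cannot vouch for our stock.
3. Build signatures and order further libraries only for enzymes depleted from a measurable baseline, because even artefactual signatures can correlate with survival.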